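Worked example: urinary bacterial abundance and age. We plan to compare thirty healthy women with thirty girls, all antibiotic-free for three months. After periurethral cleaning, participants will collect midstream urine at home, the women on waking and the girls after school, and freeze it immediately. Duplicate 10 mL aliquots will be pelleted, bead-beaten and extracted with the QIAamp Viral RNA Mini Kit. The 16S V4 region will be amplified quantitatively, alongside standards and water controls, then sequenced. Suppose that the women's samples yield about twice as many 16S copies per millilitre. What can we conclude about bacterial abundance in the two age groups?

Following your samples from collection onwards, the first thing I notice is that the groups give different kinds of urine. A waking sample has accumulated overnight and is usually concentrated, with many hours since the urethra was last flushed. An after-school sample follows daytime drinking and voiding. Urine concentration alone can readily differ by roughly twofold, as much as your whole effect, and the likely bias favours the women.

Freezing adds a related complication. Concentrated urine deposits more urate or phosphate when chilled, and this pellets with the cells and can alter DNA recovery. Your standards and water controls won't reveal that, although cells spiked into the urine would. The direction is uncertain, and I would rank it below timing. Bead-beating and the columns worry me less, since the kit recovers DNA despite its name and removes urinary inhibitors well.

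You can conclude that the women's waking samples yielded twice as many 16S copies per millilitre as the girls' afternoon samples, but not that bacterial abundance differs with age. Collection time could explain all of it. Have both groups collect on waking, record the time since the last void, and measure specific gravity or osmolality. Creatinine is a poor correction here because it also varies with muscle mass and age.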